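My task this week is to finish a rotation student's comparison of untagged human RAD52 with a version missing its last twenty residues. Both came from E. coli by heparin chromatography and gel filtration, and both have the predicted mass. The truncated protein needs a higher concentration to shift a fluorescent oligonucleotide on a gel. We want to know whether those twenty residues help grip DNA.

The gel shift compares whole preparations, which might hold different proportions of open and closed rings. Losing the tail can enrich the closed form, whose ssDNA binding may be an order of magnitude weaker and whose annealing is not helped by RPA. Correct masses cannot exclude this, nor could SDS-PAGE or CD, and I cannot count on the sizing column to have separated them. Labs do not all find both forms, so I will look before assuming.

Each protein goes onto Resource S in 25 mM HEPES pH 7.0 with reductant, followed by a 0.2–0.6 M NaCl gradient. If there are two peaks, I will pause for five column volumes at the earlier one, near 0.28 M for wild type, then resume. I will gel-filter the pools individually, identify them from electron microscopy class averages and rerun stored samples to test stability.

The deciding experiment is open mutant against open wild type at equal ring concentrations. Equal binding would point to the tail controlling ring opening. A remaining deficit would justify testing directly whether the tail binds DNA.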